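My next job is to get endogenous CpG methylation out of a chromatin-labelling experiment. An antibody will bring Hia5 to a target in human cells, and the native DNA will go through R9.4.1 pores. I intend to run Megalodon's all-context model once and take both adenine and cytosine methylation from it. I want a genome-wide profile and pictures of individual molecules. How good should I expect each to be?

I need to think about these two outputs separately. The genome-wide profile should agree well with bisulfite data. I would expect nanoHiMe to agree better, both overall and in targeted domains, although I couldn't pin that gap on the label, since the callers also differ in algorithm, training and cut-offs.

The molecule pictures are where I could fool myself. Hia5's 6mA shifts the current, and on amplified DNA labelled in vitro, this Megalodon model goes from excellent single-read CpG calls to barely better than guessing. A good average could conceal errors of that kind in my labelled reads. Nanopolish and nanoHiMe lose little under the same treatment.

If I wanted to keep Megalodon, I would have to compare it with nanopolish on known standards: amplicons given M.SssI, Hia5, both or neither.

It is simpler to change callers. I'll use nanoHiMe, accepting log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated and leaving the others uncalled. I'll take 6mA from it too, and draw that in 50-bp windows.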